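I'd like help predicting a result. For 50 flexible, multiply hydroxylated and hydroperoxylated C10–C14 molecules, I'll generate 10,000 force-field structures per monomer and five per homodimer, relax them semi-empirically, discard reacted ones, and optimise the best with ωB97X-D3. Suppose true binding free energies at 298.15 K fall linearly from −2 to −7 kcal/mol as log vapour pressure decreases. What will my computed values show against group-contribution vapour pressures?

Your binding energy is the dimer free energy minus twice the monomer's, so it depends on both searches getting similarly close to their true minima. A handful of starting structures can suffice for small, rigid molecules with one obvious way of pairing. Your molecules have many rotatable bonds and several donors and acceptors, and each dimer combines two such conformational spaces with many possible hydrogen-bond networks.

With 10,000 structures you have a fair chance of finding a well-folded monomer. With five, you will almost certainly miss the best dimer, and optimisation only settles each candidate into a nearby minimum. The error therefore runs mainly one way, making binding too weak. Each missed hydrogen bond or poor fold costs a few kcal/mol, so my rough estimate is 5–15 kcal/mol in total, varying widely between molecules. Your whole true trend spans only 5 kcal/mol. The error should also grow with size and functional-group count, which are exactly what lower a group-contribution vapour pressure, so it works against the real slope. Discarding reacted structures may leave you fewer than five candidates.

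Group-contribution estimates have their own weakness, since they were fitted largely to simpler compounds and handle internal hydrogen bonding poorly. They will probably underestimate your vapour pressures and add horizontal scatter, but should retain a broad ordering. That is the smaller problem here.

I would expect your computed values to be much too positive, many or most above zero, with several kcal/mol of scatter and little correlation with vapour pressure. The slope could even reverse, with the least volatile molecules appearing to bind most weakly. You would not recover the −2 to −7 kcal/mol line. Before running all 50, take a few molecules spanning the range, generate thousands of dimers from varied monomer conformers, add a conformer search, and increase the effort until independent searches agree to about 1 kcal/mol.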